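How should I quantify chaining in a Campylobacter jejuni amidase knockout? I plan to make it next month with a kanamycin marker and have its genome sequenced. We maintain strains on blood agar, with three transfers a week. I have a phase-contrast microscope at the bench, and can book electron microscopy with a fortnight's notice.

Best answer: Consider how many generations will separate construction from imaging. A struggling strain can change while you maintain it, so the date of observation becomes part of the result. Your fortnight's wait means six transfers, after which you could record mostly short chains and call a severe defect mild.

About five passages can remove much of this mutant's chaining and growth defect, even though sequencing finds no suppressor. The reason is unknown. You need to measure fresh isolates and compare them with their own descendants.

Freeze several independent knockouts as soon as they appear, including the tacky ones, and examine them that day. Use phase contrast with little handling, because clumping can keep long chains out of electron micrographs. Passage mutants and parent at least six times, then image early and late stocks together after minimal regrowth. Plot the whole length distribution, since short chains occur in both states. If the longest disappear, show both distributions with passage numbers and base your estimate on the earlier.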